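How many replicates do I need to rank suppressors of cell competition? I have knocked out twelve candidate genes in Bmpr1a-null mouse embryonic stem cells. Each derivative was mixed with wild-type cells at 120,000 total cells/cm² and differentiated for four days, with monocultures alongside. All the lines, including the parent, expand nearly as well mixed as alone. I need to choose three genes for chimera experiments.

Hold off on ranking, because a suppressor can only show itself if the parent is being eliminated. More replicates will not fix that, but thinner seeding may.

Losers stay alive through the integrated stress response. Wild-type neighbours seem to make them import more L-proline, which silences that response and kills them. At your density, proline has probably become scarce, making every line look resistant. Not every lab sees protection by crowding, so establish it with your parental line first.

Plate that line with wild type at 20,000 total cells/cm², and at half and double that, with density-matched monocultures. Renew an equal volume of N2B27 containing roughly 0.2 mM proline every day. On days three and four, compute E = 1 − (loser fold expansion mixed / loser fold expansion alone), where fold expansion is cells recovered divided by cells plated.

Rerun all twelve knockouts wherever parental E is greatest and monocultures still thrive. Rank genes by how far they lower E, and use the variation between independent runs at that density to set your replicate number.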